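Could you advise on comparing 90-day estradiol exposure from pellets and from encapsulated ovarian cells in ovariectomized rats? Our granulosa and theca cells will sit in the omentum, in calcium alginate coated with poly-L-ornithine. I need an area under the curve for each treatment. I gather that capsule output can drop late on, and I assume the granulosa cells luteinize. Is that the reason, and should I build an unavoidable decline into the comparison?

Luteinization hasn't been excluded, but don't treat the decline as unavoidable. Where capsules like yours lose estradiol output, starting around day 40–60, gelling with strontium keeps it steady to day 90. Calcification is the more probable explanation, and the swap works whatever the mechanism. You could otherwise report a limitation of your gel as a limitation of cell therapy.

Other labs have sustained estradiol with different calcium-gelled designs, so establish your own curve in a pilot. Sample estradiol and progesterone weekly for 90 days in capsule, pellet, empty-capsule and ovary-intact groups, then examine the implants for mineral. Steady progesterone and good viability cannot substitute for estradiol measurements.

For each rat, multiply the mean of each consecutive pair of estradiol readings by the days between them, and sum the products. Report exposure before and after week six as well as the total.

If only estradiol keeps sinking, run matched capsules gelled with strontium chloride, after working out its concentration and gelling time. Take strontium into the pellet comparison if it prevents the drop, and stay with calcium if there is none.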